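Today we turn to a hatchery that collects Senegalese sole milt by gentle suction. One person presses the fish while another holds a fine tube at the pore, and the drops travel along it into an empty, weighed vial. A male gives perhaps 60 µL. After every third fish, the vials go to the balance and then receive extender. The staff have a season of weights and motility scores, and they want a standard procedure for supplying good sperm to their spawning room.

Think about what is in that vial while it waits. You can hardly strip a sole without getting urine too, and urine changes the osmolality and pH around the sperm. This appears to set them swimming too soon. A few minutes is enough to reduce motility and shorten storage life, and extender added later cannot undo the loss. So the milt must land in extender as it leaves the fish.

First, put modified Leibovitz extender in the vial at four times the expected yield, here 240 µL, or less if the yield is doubtful. Weigh the loaded vial. Make the tube as short as possible and have it deliver into the liquid. A drop clinging inside the tubing is still undiluted, so if drops linger, switch to a syringe with extender at its tip.

Second, massage the testes gently several times and press along the ducts towards the pore. Take every drop from the first onwards, with whatever urine comes along, and swirl gently. Rejecting contaminated drops only wastes sperm.

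Third, weigh again. The gain in milligrams is approximately the milt volume in microlitres. Add extender until it totals four times that volume. If there is already too much, record the dilution factor, which is total volume over milt volume. Hold the vial over ice and move it to 4°C.

Fourth, activate 1 µL in about 20 µL of seawater and score it at 30 seconds, in triplicate. Discard samples that barely move. Multiply diluted volume by its concentration and motile fraction to tell the spawning room how many motile sperm it is getting. Quality drops within six hours regardless, so deliver early and retest anything stored. Report the share of samples still motile alongside the motility of those samples.

Finally, the support for this comes from syringe collection and concerns motility rather than fertility. Check your own apparatus by using loaded and empty vials on each male, alternating which comes first.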